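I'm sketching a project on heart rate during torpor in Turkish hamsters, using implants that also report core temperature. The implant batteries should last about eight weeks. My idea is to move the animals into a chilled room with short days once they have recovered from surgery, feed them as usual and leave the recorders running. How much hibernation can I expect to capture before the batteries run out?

I can't count on capturing any until I know this colony's onset time. Syrian hamsters take about three months with cold and short days alone, and a similar delay would outlast my batteries. Yet almost all of them start about a month into the cold when given three weeks at 5 °C with 8 hours of light, then 10 g of food, 5 g the next day and 3 g daily in the same conditions. Food shortage probably explains the difference.

That timing belongs to one outbred Syrian stock at about 115–135 g, so for my species both the delay and the shortcut need checking. I'll look at the colony's onset records first. If the wait is too long and underfeeding is acceptable for my cardiac question, I'll agree suitable weights, rations and rescue rules with our vet, since failed arousal can kill. Then I'll pilot the full sequence beside randomly assigned, weight-matched animals fed freely on the same food. I'll commit the main batch of implants once I see early entry and repeated spontaneous rewarming.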